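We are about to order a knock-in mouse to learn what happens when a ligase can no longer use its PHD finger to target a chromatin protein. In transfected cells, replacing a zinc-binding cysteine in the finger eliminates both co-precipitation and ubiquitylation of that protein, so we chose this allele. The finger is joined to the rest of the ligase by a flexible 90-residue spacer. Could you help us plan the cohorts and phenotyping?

Before ordering, test a ligase in cells with just the PHD fold removed and the entire spacer retained. Losing a zinc ligand can unfold the finger, which may then hinder a protein that never needed it. Your mouse's phenotype would be credited to the wrong cause.

Repeat your two blots with the deletion, cysteine mutant and wild type expressed equally. An active deletion means that targeting does not require the finger there, so rethink the allele. An inactive one calls for other junctions and a folding check. Plan cohorts after that.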